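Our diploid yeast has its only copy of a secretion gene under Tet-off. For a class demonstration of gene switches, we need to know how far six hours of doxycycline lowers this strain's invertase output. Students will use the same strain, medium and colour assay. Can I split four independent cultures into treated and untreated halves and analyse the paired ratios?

Best answer: Your baseline is itself modified, and a baseline that shares the treatment's effect hides part of it. In splicing reporters, a supposedly neutral insert that suppresses a splice site makes true suppressors look inactive. Similarly, a Tet-off strain can be partly defective without drug, so its response understates the gene's role.

That error arises only when untreated cells stand in for normal ones. You want the change that students will see in this very strain. It may well secrete less than wild type, but that is their starting point too.

Go ahead with the paired cultures. Average the log ratios, calculate a confidence interval, and report the result as this strain's response to doxycycline.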